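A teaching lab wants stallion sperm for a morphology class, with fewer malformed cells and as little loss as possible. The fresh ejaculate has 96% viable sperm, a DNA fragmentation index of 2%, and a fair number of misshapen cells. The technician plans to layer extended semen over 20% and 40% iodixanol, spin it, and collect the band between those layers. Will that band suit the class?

A sperm sinks until it meets liquid denser than itself. Many malformed sperm are lighter than 20% iodixanol, good sperm mostly lie between 20% and 30%, and dead or DNA-fragmented sperm concentrate between 30% and 40%. It follows that a 20%/40% band holds good sperm plus damaged sperm. When damage is appreciable, separating them takes a 30% layer.

Here, 96% viability and 2% fragmentation make the damaged share negligible. Go ahead as planned: spin at 1,000 × g for 20 minutes, discard the upper band, and collect the 20%/40% interface.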